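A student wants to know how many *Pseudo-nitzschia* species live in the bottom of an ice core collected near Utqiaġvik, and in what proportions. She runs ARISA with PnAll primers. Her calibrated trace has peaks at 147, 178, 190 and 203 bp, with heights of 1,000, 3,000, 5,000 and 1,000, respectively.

The tallest peak sits at 190 bp, the size of *Fragilariopsis oceanica*, which these primers also amplify.

**1. Which peaks qualify as *Pseudo-nitzschia*?**
Only 147 (*P. obtusa*) and 178 (*P. arctica*) qualify. The unidentified 203 could represent another polar genus.

**2. What is the richness?**
It is two, or three if 203 belongs. Counting everything wrongly gives four.

**3. What proportions should she report?**
Dividing by the confirmed total, 4,000, gives 25% and 75%, whereas using everything gives 10% and 30%. Separately, *F. oceanica* contributes 50% of all signal and the unknown contributes 10%.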